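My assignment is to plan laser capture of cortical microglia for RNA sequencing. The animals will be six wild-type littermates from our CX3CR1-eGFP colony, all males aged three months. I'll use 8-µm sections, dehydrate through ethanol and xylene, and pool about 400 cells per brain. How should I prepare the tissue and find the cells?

Before adding a labelling step, I should ask whether an existing signal would come through the processing. Abundant markers often do, and working around their supposed loss can damage a sample needlessly. With this colony's reporter mice, sucrose perfusion and overnight immersion keep eGFP visible through the solvents without fixation, and RNA integrity numbers can exceed 8.

But a signal must be there before it can survive. These littermates have no eGFP allele, so no preservation method will make their microglia green. There is no native fluorescence to rescue or pilot.

I'll take the usual route for unlabelled cells. I'll freeze the brains fresh, briefly fix sections in cold acetone or ethanol, and rapidly immunolabel a microglial marker such as CD11b under RNase-free conditions. Then I'll dehydrate, capture and lyse promptly.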